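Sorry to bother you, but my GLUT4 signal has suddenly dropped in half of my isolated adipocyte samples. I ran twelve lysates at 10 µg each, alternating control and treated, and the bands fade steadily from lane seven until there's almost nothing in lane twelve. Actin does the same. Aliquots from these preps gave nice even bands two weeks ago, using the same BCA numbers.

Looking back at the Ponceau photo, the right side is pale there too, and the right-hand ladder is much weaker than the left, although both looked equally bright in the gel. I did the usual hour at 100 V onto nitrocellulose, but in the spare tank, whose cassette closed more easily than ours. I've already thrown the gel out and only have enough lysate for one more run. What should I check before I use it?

This is almost certainly uneven transfer, most likely because the spare cassette wasn't pressing the gel firmly against the membrane. The right ladder looked fine in the gel but weak on the membrane, which your lysates couldn't cause. There's no need to spend any sample repeating the BCA.

Check these in order:

- Compare the two cassettes with a full, wet stack inside. Look for flattened sponges, a bowed frame or a loose latch. Replace tired sponges or add filter paper until it closes with firm, even resistance.
- Inspect the spare tank for a broken or displaced electrode wire and corroded contacts. These can make the field uneven, so retire that module if you find damage.
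- Make sure the cassette seats fully, buffer covers the whole gel and the membrane wets evenly. Assemble the stack submerged and roll it out, although bubbles usually leave distinct spots rather than a steady fade.

Then do a practice transfer, ideally in your usual tank and cassette. Load 10 µg of any expendable lysate in every sample lane, with ladder at both ends, or just put ladder across the gel. Use fresh, cold buffer, an ice pack and stirring for your usual hour at 100 V. Stain the membrane with Ponceau and the gel with Coomassie. If the Ponceau is even, run your real samples with exactly that setup. If it still fades with a snug cassette, borrow another transfer unit and test again.

On the real run, keep alternating control and treated, and prepare the samples as you did two weeks ago, avoiding boiling because GLUT4 aggregates. Check the Ponceau before blocking and keep the gel until you're satisfied, since protein left in it can sometimes be transferred to a second membrane for a qualitative result.

Keep the first blot's images too. If Ponceau is even across lanes one to six, those three control and treated pairs may still be usable.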